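A convenient readout can report success while the outcome that matters fails, because the outcome asks more of the system.

Biochemists meet this when protecting proteins against freezing. A little of a soap-like additive can stop light scattering from rising after a thaw, although nearly all the protein is already clumped. Halting the growth of clumps takes far less additive than preventing them, so the flat trace exaggerates protection.

Microscopists meet it in Hydra, a small freshwater animal whose cells drink by forming cups. Gadolinium multiplies the cups without detectably adding dye-filled vesicles. Nobody knows whether the cups stall or the dye goes unseen. In each case, the easy measurement stops short of the result being claimed.

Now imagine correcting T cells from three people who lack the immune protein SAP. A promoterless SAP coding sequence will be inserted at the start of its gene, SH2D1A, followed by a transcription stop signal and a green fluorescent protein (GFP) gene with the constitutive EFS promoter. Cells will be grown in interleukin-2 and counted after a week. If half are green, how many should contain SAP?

Green cells correspond to the flat trace and the plentiful cups. They show that the donor DNA is present, but SAP also requires the gene's native promoter to work. Answering "half" would therefore risk declaring uncorrected cells repaired.

The analogies cannot give the size of the error. For this layout at this gene, the answer is essentially none, although the evidence is slim and some other genes tolerate it. The added promoter may suppress its neighbour, which a stop signal need not prevent.

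Build the donor without an internal promoter. Drop the SAP stop codon and connect GFP through P2A, a short peptide that lets one message yield two proteins. SAP then returns at normal levels, and green tracks it. Verify this by staining alongside healthy and unedited cells: the background-corrected SAP-positive fraction divided by the green fraction should be near one.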